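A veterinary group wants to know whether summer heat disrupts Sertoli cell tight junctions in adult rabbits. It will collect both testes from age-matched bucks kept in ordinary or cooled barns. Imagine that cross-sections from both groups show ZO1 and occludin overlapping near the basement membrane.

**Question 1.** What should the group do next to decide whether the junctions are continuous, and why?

**Answer.** Compare ZO1 in whole-mounted tubules from one testis with sections from the other, in a few bucks from each barn. In adult mice lacking claudin-11, basal ZO1–occludin overlap survives in sections even though whole-mount ZO1 is fragmented and the tubules leak. That finding comes from mutant mice, but a rabbit equivalent would make heat look harmless.

**Question 2.** How are the tubules prepared?

**Answer.** Start with the protocol that works in mice, using phosphate-buffered saline (PBS).

1. Strip the capsule from the fresh testis and tease out tubules in PBS.
2. Treat with collagenase at 1 mg/ml for 5 minutes at room temperature, then rinse.
3. Fix at 4°C for 5 hours in PBS with 1% paraformaldehyde and 2 mM CaCl₂, then rinse.
4. Permeabilize with 0.25% Triton X-100 and 0.05% Tween 20 in PBS for 25 minutes, then rinse.
5. Block with 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20 in PBS for 1–2 hours.
6. Incubate with anti-ZO1 overnight at 4°C and secondary antibody for 1–2 hours, rinsing after each, and mount.
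7. Make confocal projections of the near wall and classify the outlines without knowing the barn.

**Question 3.** What can each outcome support?

**Answer.** Fragmented cooled-barn controls require troubleshooting before any interpretation. If only heat-exposed whole mounts are fragmented, abandon cross-sections for continuity, and try grazing sections of undigested tubules as a check on handling damage. If both views are abnormal, sections can screen for the defect. If both are normal, report continuous ZO1.

Sealing needs separate fresh testes. Inject 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂ between the tubules, using controls to adapt the mouse volume of 15 μl. Keep on ice for 30 minutes, fix, section and stain for biotin. Declare a seal against this tracer only where it goes no farther than the junctions.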